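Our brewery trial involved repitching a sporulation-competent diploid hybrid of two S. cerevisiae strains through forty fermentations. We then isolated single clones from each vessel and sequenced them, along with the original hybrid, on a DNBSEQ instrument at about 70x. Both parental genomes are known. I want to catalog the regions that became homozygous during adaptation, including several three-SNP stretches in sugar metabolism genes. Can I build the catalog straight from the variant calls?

Filter them first. Selection in a fermenter and a different short-read instrument leave the underlying difficulty intact: nearby SNPs share reads, so mapping errors can make a heterozygous stretch look homozygous. Landing in an interesting gene does not validate three calls.

Using ancestrally heterozygous sites scorable in every clone, identify runs from one parent and check coverage for copy loss. Provisionally catalog those with at least ten SNPs before merging neighbors.

That number has little testing behind it and needs calibrating on your platform. Sporulate several evolved clones and sequence all four members of a tetrad from each. Genuine homozygosity yields 4:0, whereas 2:2 or 3:1 shows that both alleles survived. Calculate the contradicted fraction at each marker count, choose the lowest count at and above which it stays zero, and apply it to all comparable clones. Report how the catalog changes with that choice.

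Your sugar gene stretches could be real, but confirm them in spores or by Sanger sequencing before interpreting them, and report them separately.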